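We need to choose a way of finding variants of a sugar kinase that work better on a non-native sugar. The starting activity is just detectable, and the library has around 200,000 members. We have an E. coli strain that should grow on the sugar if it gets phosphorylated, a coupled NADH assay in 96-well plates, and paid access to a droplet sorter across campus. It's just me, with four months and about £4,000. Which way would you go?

I'd use growth selection, then rank the survivors with the NADH assay. Selection covers the whole library cheaply, whereas assaying it once would take over 2,000 plates.

1. Spend three weeks validating the strain. Compare empty vector and parent kinase on M9 with 0.02, 0.1 and 0.4% sugar at several inducer levels. Choose conditions where the parent barely grows and the vector doesn't. Vector growth suggests contaminating glucose or a host kinase.

2. Obtain at least a million transformants, wash twice and spread about ten million cells over ten large plates. Incubate at 30°C for up to ten days, marking the earliest colonies.

3. Pool the winners, retransform their plasmids into fresh host and reselect with less sugar or inducer. This removes host mutations, your likeliest false positives.

4. Assay about 200 lysates, each with a no-sugar blank for background ATPase and NADH oxidase activity. Sequence the best twenty and purify five for kinetics, since better expression also wins selections.

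5. Use the last six weeks to combine mutations and select again.

If nothing grows, check sugar uptake and try liquid enrichment with 0.02% glycerol to support weak variants. I'd pay for droplets only if selection fails and the facility already has a suitable assay, since developing one could consume your time and budget. Otherwise, fall back on screening small active-site libraries in plates.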